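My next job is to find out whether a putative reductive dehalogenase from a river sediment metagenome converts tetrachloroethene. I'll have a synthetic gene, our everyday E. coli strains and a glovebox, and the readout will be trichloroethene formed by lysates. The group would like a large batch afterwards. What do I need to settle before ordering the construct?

I should compare hosts before growing anything large. BL21(DE3) can yield little activity from these cobalamin enzymes, so a blank there could make me discard a good gene.

I'll order it in pTrcHisA and express it in DH5α and BL21(DE3), each with and without the B12 uptake plasmid pRSFDuet-BtuCEDFB. Despite its T7 promoters, that plasmid can improve cofactor loading in DH5α, which has no T7 polymerase.

The better host for this enzyme is unknown, so I'll measure product anoxically from equal cell masses, early and overnight, beside a TmrA positive control on chloroform. I'll build DH5α with the helper first, then scale whichever combination wins.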